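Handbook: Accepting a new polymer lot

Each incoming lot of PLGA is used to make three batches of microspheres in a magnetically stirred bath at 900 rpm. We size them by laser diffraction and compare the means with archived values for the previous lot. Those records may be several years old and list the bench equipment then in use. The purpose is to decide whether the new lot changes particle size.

Archived comparisons often span a stirrer replacement, so lot and instrument change together.

1. Check which stirrer was used, because models at equal rpm can give diameters about a third apart.
2. If it changed, run both lots on today's stirrer, three batches each, to isolate the lot effect.
3. Do this despite tight replicates or reassuring speed calculations. Replicates share the bias, and nominal rpm does not measure agitation.
4. Meanwhile, record both changes and leave old values uncorrected, because the evidence is too sparse to supply a conversion.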